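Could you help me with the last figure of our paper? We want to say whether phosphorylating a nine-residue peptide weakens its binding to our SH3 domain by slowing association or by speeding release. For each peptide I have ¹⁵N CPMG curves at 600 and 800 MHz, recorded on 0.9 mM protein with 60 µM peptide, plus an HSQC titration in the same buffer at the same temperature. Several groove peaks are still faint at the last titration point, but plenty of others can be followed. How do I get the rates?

Settle the bound populations first, because your association rates depend on them. Those faint peaks suggest exchange among bound conformations, which raises the bound R2. A fit with equal R2 values compensates by shrinking pB. It can overestimate Kd about tenfold, depressing kon, while still returning correct shifts.

For each peptide, I would proceed as follows.

1. Check whether leftover free-bound broadening explains the faint peaks.
2. Obtain Kd from fast-exchanging titration peaks.
3. Fix pB = [S − √(S² − 4PL)]/(2P), where P = 900 µM, L = 60 µM and S = P + L + Kd.
4. Fit both fields with the Bloch-McConnell equations, floating free and bound R2 per residue and field, one kex, and one |Δω| in ppm per residue.
5. Calculate koff = (1 − pB)kex and kon = koff/Kd, then repeat across your Kd and concentration uncertainties.

Run the equal-R2 fit too, and compare its Kd, (1 − pB)(L/pB − P), with the titration, since the typical size of this bias is unknown. Report both koff values, and attribute the phosphate's effect to association or release only if both treatments agree.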